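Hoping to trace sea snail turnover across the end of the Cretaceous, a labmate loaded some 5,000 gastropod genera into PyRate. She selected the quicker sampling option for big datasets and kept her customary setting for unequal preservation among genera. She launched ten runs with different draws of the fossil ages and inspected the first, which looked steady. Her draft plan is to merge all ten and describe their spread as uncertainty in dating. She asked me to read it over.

I would hold off on merging. Her settings pair Gibbs sampling with -mG, the Gamma model of preservation heterogeneity, and on data this large they can produce false convergence. Replicates may each pass inspection while supporting very different preservation rates, most likely because the chains rarely move between regions of the posterior. Her merged interval would then attribute a sampling failure to fossil ages.

She should first draw the ten preservation histories together and examine each time bin. Large discrepancies are grounds for suspicion. Repeating independent chains on a single age draw will show whether they persist when dating is held constant.

The most useful change is to rerun without -mG, which makes Gibbs results almost indistinguishable from Metropolis-Hastings results. Simply waiting may take prohibitively long, and too little is known about the error's frequency, magnitude or direction to repair the output. Only agreement among long independent runs would justify her present settings.

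For the rerun, I recommend this order.

1. Retain occurrences on either side of the study window, and assign one shared age to each collection in each of ten randomisations.
2. Compare preservation models using -PPmodeltest and align any shifts with stages. Add -pP 1.5 0 to estimate the prior's rate, which does not reactivate -mG.
3. Allow 10 million Gibbs iterations with 10% burn-in, lengthening runs until every effective sample size is above 200.
4. Repeat the comparison of preservation histories before combining anything.
5. Analyse a tractable subset with each sampler, and confirm that paired rates and times lie along the line of equality.
6. Obtain mean origination and extinction times per replicate using -ginput. Because Gibbs sampling resolves diversification less finely, analyse these in LiteRate, beginning at 200 million iterations. Combine the converged runs after burn-in.

Her paper should say that preservation differences among snail lineages were left out. Matching samplers verifies only the calculation. If the contrast between fragile and robust shells bears on her conclusion, she can explore smaller subsets with -mG under Metropolis-Hastings.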